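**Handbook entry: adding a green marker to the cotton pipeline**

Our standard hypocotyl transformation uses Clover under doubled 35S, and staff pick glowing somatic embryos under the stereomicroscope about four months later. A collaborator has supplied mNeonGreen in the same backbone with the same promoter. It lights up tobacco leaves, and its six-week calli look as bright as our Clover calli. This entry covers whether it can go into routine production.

Those matching images come from cells that have yet to form embryos, and green variants can diverge once they do. G3GFP, for example, pales while Clover and sfGFP remain bright. The cause is unknown, so callus cannot tell us how the newcomer will behave.

1. **Regenerate both constructs together before approving the new one.** Visibility after differentiation is what staff depend on.
2. **Keep several independent lines of each, plus empty vector.** One insertion can mislead, and tissues differ in background.
3. **Image callus, stage-matched embryos and young organs with locked settings.** Automatic exposure hides fading.
4. **Subtract background and divide the new signal by Clover's at each stage.** A consistent fall implicates the variant, since doubled 35S can remain strong in four-month embryos. If both fade, examine the promoter or tissue.
5. **Check faint lines by PCR and western blot.** Dimness does not prove that the gene or protein is missing.
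6. **Approve the marker if it stays bright and segregates with the transgene in progeny.** This shows that it reliably identifies transgenic plants.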